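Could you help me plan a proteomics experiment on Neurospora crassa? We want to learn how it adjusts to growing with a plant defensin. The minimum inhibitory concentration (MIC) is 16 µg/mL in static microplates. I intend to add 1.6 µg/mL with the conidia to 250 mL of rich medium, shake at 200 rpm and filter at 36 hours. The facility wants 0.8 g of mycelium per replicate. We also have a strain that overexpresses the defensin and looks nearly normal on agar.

Titrate the defensin in your production flasks, going well below a hundredth of the plate MIC, before you commit to a dose. An antifungal protein present from inoculation can abolish growth in strongly shaken culture at roughly MIC/60 and remove about 95% of the harvest near MIC/130, even with richer medium and a heavier inoculum. Your MIC/10 could leave the filters bare. The evidence comes from a different protein and fungus, and the cause is unknown, so use those fractions only as a guide to how widely to search.

1. Confirm when exposure should start. Your question calls for dosing at inoculation. If you actually want the immediate response, grow the mycelium first and try MIC/4 for one to three hours. Do not swap designs for convenience, since the same gene can respond in opposite directions.

2. Build the pilot around the real conditions. Keep the flask type, 250 mL volume, medium, inoculum, 200 rpm and 36-hour harvest.

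3. Halve the dose successively from 1 µg/mL to about 0.016 µg/mL, and include an untreated flask. Go lower if no treated culture grows, or higher if none is inhibited.

4. Filter and weigh every culture in the same way. Repeat the promising doses and select one that gives consistent inhibition with enough material. Pipette carefully, because doubling the dose can erase a small harvest.

5. Divide 0.8 g by the treated yield per flask and round up. If the yield were 0.15 g, you would need six flasks per replicate.

6. Pilot the overexpressing strain as well. Nearly normal colonies on agar can go with a severalfold loss of biomass in flasks.

7. Compare the treated-to-control mass ratio in the main run with the pilot's. If inhibition is severe, some differences in protein abundance may reflect delayed development.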